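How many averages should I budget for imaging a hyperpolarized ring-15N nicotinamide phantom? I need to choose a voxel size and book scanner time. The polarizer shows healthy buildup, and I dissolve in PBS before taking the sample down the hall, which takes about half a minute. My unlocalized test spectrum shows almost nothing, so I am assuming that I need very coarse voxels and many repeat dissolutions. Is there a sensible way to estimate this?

Spectra like yours arise when neutral nicotinamide relaxes within seconds in the hallway's weak field, leaving almost nothing to average. Before sizing voxels, dissolve in ordinary water made alkaline with NaOH, confirm pH 12–13, and image it unneutralized. That preserves polarization without a portable magnet or protective additive. Don't stop at mildly basic, as the lifetime still climbs long after you pass the pKa of 3.35. Heavy water is no fix for PBS and costs T1 and polarization at high pH. Findings differ among labs, so test both solutions, then budget from the recovered signal.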